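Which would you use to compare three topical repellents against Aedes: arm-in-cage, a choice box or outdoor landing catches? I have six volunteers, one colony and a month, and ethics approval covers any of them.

I'd use arm-in-cage. It measures how long each product prevents bites on skin, and six volunteers and one colony are enough for a useful comparison within a month.

Have everyone test all three products on separate days, assigning each volunteer one of the six possible orders, with the bottles coded. Run that twice, giving 36 sessions, or twelve testing days at three people a day. Leave at least a day between each person's sessions. Your sample size is still six, so analyse within volunteers and expect to separate only fairly large differences.

Use about 200 non-blood-fed females, five to seven days old and sugar-starved for 12 hours, per 35 to 40 cm cage, at around 27°C and 70 to 80% humidity. Apply 1 ml of product per 600 cm² of forearm and glove the hand. Expose the arm for three minutes every half hour until the first landing confirmed by another in the same or next exposure, stopping at eight hours. Before each exposure, check that the untreated arm draws about ten landings in 30 seconds, and replace the mosquitoes if it doesn't. Report median complete protection time using Kaplan-Meier, treating sessions without a failure as censored.

Outdoor landing catches are better if you need a claim about real use, since crowded cages often give shorter protection times. They need dependable biting at a site without arbovirus transmission, and bad weather could swallow your month. A choice box is better for screening many compounds or studying repellency at a distance, but says little about duration on skin.

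Mosquito supply is the likely bottleneck, as fresh cages for every session take over 7,000 females. Start staggered hatches now, because the first batch needs about two weeks, and settle for one complete round if rearing or time runs short. Keep separate cages for each product to avoid carryover, and have volunteers avoid fragrance and tobacco for 12 hours beforehand.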